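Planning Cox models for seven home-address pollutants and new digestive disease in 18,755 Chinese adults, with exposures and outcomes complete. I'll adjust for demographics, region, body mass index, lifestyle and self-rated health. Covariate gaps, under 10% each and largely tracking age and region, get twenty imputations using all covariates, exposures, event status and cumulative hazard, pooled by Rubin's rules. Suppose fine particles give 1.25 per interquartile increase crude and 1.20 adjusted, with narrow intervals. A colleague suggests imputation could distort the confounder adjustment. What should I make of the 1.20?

Your colleague's concern turns on whether your data suit multiple imputation. It was developed for survey data in which gaps can be explained by observed variables, and it needs an imputation model that preserves the relationships being analysed. Your cohort fits well: missingness largely tracks age and region, which you include, along with the exposures. Omitting the outcome could weaken confounder associations and leave you under-adjusted, but event status and cumulative hazard are the standard remedy for Cox models.

People in poor health might still skip questions for reasons you haven't recorded. However, the whole adjustment moves the log hazard ratio only from 0.22 to 0.18. Even mishandling a tenth of that adjustment would shift the hazard ratio by roughly 0.005. Erasing the association would require extreme differences among those with missing values, strongly tied to pollution.

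I would take the 1.20 as a sound adjusted estimate, meaning about a 20% higher hazard of digestive disease per interquartile increase in fine particles. Imputation is unlikely to have distorted it materially, and twenty imputations should suffice. Report it with its pooled interval as an observational association, bearing in mind that fine particles may partly stand in for correlated pollutants.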